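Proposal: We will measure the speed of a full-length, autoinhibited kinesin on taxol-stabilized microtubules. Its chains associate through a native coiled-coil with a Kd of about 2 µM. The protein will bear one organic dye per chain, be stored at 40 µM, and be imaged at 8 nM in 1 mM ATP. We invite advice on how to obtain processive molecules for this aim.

Review: The usual concern about tracks depolymerizing during imaging is met by the taxol.

More consequential is that the molecules will experience two very different concentrations in succession. An assembly can outlive the conditions that formed it, and its Kd, being only a ratio of rates, doesn't reveal for how long.

This kinesin should be about 85% paired in storage, against less than 1% at equilibrium on the slide. Designing around the second number could underestimate the available motors and commit the project to an artificial dimer whose speed may not be native.

Full-length myosin X shows why a direct attempt is worthwhile. It too pairs weakly and inhibits itself, yet dilution from well above its Kd just before loading yields enough runs without cargo or engineering, probably because its dimers separate slowly. Whether this kinesin's dimers survive loading is unknown, and a generic on-rate won't tell us.

I recommend starting with the native protein. Mount the microtubule chamber, dilute from 40 µM to 8 nM, and load without delay, repeating the dilution for each chamber. Follow run frequency over time in unbleached fields, alongside a sample diluted well beforehand, which should give fewer runs if dimers carry over. Reserve a forced dimer for the event that fresh dilutions give too few.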